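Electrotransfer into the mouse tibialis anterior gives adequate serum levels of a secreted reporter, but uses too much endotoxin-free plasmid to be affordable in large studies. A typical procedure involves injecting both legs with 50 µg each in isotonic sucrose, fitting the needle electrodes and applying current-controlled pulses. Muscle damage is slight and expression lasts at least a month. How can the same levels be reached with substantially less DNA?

Try pulsing immediately after each injection. Sucrose lowers local conductivity, strengthening the field at a fixed current, but that advantage fades while you inject the other leg and fit the electrodes. Position the electrodes first, inject between them and pulse within seconds, one leg at a time.

Compare 5, 15 and 50 µg per leg against your present procedure, keeping volume and current unchanged. Use about five mice per group and measure serum at days 7 and 28.

If the saving is too small, inject roughly 10 units of hyaluronidase per muscle two hours beforehand to improve DNA spread, and recheck damage. Beyond that, a stronger expression cassette or better signal peptide can raise output per microgram, at the cost of recloning.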